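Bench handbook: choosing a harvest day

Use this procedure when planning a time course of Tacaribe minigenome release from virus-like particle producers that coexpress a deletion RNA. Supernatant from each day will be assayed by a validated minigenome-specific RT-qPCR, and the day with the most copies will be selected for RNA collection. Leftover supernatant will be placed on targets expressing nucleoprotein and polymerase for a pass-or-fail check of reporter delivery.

Keep the helper-supplied targets for this procedure.

1. Remove the RT-qPCR aliquot first. Nothing done to targets can then affect the copy number.
2. Score delivery against background and carryover controls, as positive or negative. High helper levels in Huh7 targets largely mask Tacaribe deletion RNA interference, so untransfected targets are preferred when luminescence measures inhibition. Here it only confirms delivery, and brightness is an advantage.
3. Compare the days by RNA copies, since these directly answer the question, and harvest on the highest.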